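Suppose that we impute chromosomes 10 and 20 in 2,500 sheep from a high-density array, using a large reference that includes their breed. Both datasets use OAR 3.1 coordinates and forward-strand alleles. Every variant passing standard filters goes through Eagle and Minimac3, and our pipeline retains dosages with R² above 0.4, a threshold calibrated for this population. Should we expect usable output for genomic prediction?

Strand mismatch is the familiar worry, but the datasets already share an orientation. A subtler feature is that all regions are submitted, however much evidence each offers. Inference suffers where abundant variation must be resolved from few observations. Both chromosomes contain blocks that impute badly, probably for this reason, and the one at 70–74 Mb on chromosome 10 can abort a FImpute run.

For those blocks to spoil the job, however, the program must stop on them or their poor genotypes must reach the analysis. This pipeline uses Minimac3, which completes the sheep autosomes, and its R² filter removes most badly imputed variants.

We should therefore expect both chromosomes to finish, with fewer variants surviving in difficult regions and window accuracies of roughly 0.9 or better among those retained. Prediction does not require every variant to survive. Submit both chromosomes whole and use the filtered dosages as planned.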